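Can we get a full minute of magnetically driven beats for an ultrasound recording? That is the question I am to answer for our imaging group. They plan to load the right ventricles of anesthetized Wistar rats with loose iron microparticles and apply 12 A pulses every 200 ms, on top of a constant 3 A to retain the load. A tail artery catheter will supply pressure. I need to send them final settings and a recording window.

The constant 3 A is the trouble. It is a quarter of the pulse size, and in rats at this rate that wipes out around ninety percent of capture or more. More iron is not what they would need, since enough stays behind to pace once the waveform is corrected. Narrowing the pauses to 40 ms fails too.

I will specify steady current for collection, followed by 40 ms square pulses with 160 ms of no current, using a low-coercivity core. We will confirm capture from synchronized pressure beats. Even then, a minute is unrealistic. Most rats give 4–20 seconds, probably because the particles wash away.

The group may ask about a smaller offset, and nobody knows whether that is harmless. We could count beats with it, then remove it without topping up the iron. Only an increase would be decisive, since the later run is already fading. If neither paced, I would check load, coil position and field. Otherwise we would need separate, freshly injected animals.

My reply will be to delete the 3 A and record from the first pulse, expecting seconds.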